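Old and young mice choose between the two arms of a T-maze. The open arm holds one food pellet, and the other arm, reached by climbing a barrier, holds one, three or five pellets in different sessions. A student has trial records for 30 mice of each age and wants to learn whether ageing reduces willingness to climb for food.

Question 1. What should the student look for before comparing averages?

She should plot each mouse's choices by reward and identify animals that always climb, even for one pellet. She should count them by age, count never-climbers separately, and compare frequencies with Fisher's exact test. Evidence for unequal rates is mixed in people and may not carry over to mice, so she has to measure them.

Question 2. Why could constant climbers mislead her, even in a mixed model?

With a share p always climbing and the others climbing at rate f, the average is p + (1 − p)f. If a quarter of old mice always climb, their group's rise with reward shrinks by a quarter. Old mice could then look keener for one pellet, while reluctance at five goes unseen. Normal random effects may not capture a distinct subgroup.

Question 3. What should she report?

She should give the counts and the same age-by-reward mixed logistic model with and without flagged mice, having chosen the primary version beforehand. Each fit needs age contrasts and confidence intervals at every reward. Removing constant climbers automatically lowers their group's average, so the reduced fit describes only flexible mice and belongs beside the full one.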